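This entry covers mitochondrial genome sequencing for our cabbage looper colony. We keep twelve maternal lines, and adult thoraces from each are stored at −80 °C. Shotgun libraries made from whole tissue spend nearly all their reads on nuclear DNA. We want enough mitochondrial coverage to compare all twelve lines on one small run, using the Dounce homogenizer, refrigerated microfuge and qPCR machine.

All spins take 10 minutes at 4 °C.

1. Homogenize three thoraces from one line in 1 mL of cold 0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8. Reserve some as your baseline.
2. Spin at 1,000 × g to clear cuticle. Much nuclear DNA stays suspended.
3. Spin the supernatant at 6,000 × g to remove nuclear material. **Keep the liquid.** This pellet, conventionally called mitochondrial, is no richer in mitochondrial DNA than whole tissue.
4. Spin that liquid at 13,000 × g to collect mitochondria, and extract this pellet for sequencing.
5. Check both pellets and the baseline by qPCR. With ΔCt = Ct(single-copy nuclear gene) − Ct(mitochondrial gene), enrichment is 2^(pellet ΔCt − baseline ΔCt).
6. Sequence a pilot, because qPCR can overstate the gain. Expect most reads to remain non-mitochondrial.

These forces rest on one moth species. On first use, try 2,000, 4,000, 6,000 and 8,000 × g at step 3, and adopt whichever gives the best final enrichment with enough DNA for a library.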